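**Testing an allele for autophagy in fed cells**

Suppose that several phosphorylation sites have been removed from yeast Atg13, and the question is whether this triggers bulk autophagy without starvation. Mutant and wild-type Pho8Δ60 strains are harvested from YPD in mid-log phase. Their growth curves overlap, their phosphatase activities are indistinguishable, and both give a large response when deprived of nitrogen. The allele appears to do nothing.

This result is inconclusive until the test is repeated in arrested cells. Growth dilutes activated reporter, leaving a steady signal above background of approximately flux × doubling time / ln 2. With 90-minute doublings, autophagy at one-fifth of the starvation rate yields only about a tenth of a four-hour starvation increase. Matching growth rates cannot restore that signal, and nondividing starved controls cannot reveal its loss.

Keep three cultures per strain in log phase overnight at 30 °C, ideally in synthetic medium. Adjust to OD600 0.3, sample, and divide. Add one volume of fresh 2 M hydroxyurea in medium to nine volumes of culture, retaining untreated and starved portions. Follow OD, and collect 15–20 OD units at four and eight hours. Constitutive autophagy raises protein-normalized activity in the mutant alone. A rise in wild type indicates confounding drug stress.

Verify TORC1 activity by blotting for phosphorylated Sch9, and confirm that the signal needs Atg17 but not Atg19. Support comes from a single allele, with dilution inferred, so also seek autophagic bodies in untreated pep4Δ mutant cells by electron microscopy.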